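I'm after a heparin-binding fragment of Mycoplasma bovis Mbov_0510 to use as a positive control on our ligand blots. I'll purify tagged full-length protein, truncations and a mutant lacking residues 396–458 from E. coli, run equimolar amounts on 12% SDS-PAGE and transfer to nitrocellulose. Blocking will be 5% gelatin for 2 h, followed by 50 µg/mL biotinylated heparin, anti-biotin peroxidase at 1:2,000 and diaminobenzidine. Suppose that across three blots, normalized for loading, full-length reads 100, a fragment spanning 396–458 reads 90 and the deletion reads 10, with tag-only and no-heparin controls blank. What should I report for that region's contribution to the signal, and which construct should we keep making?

Let's put the two comparisons side by side. Removing residues 396–458 takes us from 100 to 10, while the fragment containing them gives 90. So we have evidence for both necessity and sufficiency, and the blank controls exclude binding by the tag or detection antibody.

Our main worry would be that SDS unfolds the protein, destroying a folded heparin site or exposing a normally buried basic stretch. That could matter for a claim about native Mbov_0510. But we're asking what produces the signal on a ligand blot, and our positive control will undergo the same denaturation every time. Heparin can bind short basic sequences without much folding, and the fragment evidently works after this treatment.

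We might also worry that a small fragment transfers differently, or that diaminobenzidine saturates and makes 90 look closer to 100 than it is. Either could shift the percentages. However, poor retention would understate the fragment's binding, and the deletion retains most of the protein, so a tenfold transfer difference from full-length is implausible. We should treat the figures as approximate.

We can report that residues 396–458 account for roughly 90% of the heparin-binding signal under these blot conditions, with the fragment retaining about 90% of full-length signal and the deletion about 10%. We should keep making the tagged 396–458 fragment as our positive control, and the deletion is a useful low-binding comparator.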